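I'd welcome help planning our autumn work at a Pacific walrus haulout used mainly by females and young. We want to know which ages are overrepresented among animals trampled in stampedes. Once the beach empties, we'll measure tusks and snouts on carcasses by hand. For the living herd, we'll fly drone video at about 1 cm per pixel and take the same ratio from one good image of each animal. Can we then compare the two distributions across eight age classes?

The living herd's ages need more care. About a third of eight-class assignments from one acceptable image change on a frame as good or better, and those starting at 4–15 years tend to be too young. Tusk tilt is the most plausible reason. Your hand measurements involve no camera angle, so the mismatch could pass for a difference in trampling risk.

1. Keep continuous video, compare many frames for each walrus and measure the most perpendicular view. Expect to improve on an acceptable image about half the time.
2. Group both living and dead animals as 0–2, 3–5 and 6+ years. This reduces disagreement between frames to roughly one in twenty.
3. Before taking any shortcut, select about 40 living animals. Measure the first acceptable frame twice and a best frame, picked independently, once. Shuffle the images and hide their identities.
4. If changing frames matters no more than repeating a measurement, use one still wherever the view is acceptable. If it adds scatter evenly in both directions, average several good frames or rely on the broad groups. If best frames consistently read higher, keep searching for every animal.
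5. Divide each group's share of carcasses by its share of the living herd. Values above one indicate overrepresentation, subject to sampling uncertainty.
6. If a flight yields only stills, use the broad groups and report the probable young skew. An inflated living 3–5 share would make that age look safer than it is.

Is this sure to give the right ages? No. Ratios of 4–5 and 6–9 year olds overlap by about half, so even an ideal view or a tape measure can put an animal on the wrong side of six. Placements in 0–2, however, are stable between frames. Make 0–2 versus older animals your main comparison, and draw no conclusion from a small difference at 3–5.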